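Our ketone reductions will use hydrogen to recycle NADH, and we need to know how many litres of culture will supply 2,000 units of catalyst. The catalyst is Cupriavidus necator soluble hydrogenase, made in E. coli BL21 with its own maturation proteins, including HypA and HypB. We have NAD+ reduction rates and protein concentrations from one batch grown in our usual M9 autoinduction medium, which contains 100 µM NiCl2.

1. Titrate nickel before fixing the volume. Grow triplicates at 0, 0.3, 1, 5, 25, 100 and 500 µM. Scaling the existing batch could waste culture, because 1 µM generally suffices here even without a permease, while 25–100 µM adds nothing or lowers activity.
2. Harvest every flask at the same time, after 36–40 hours at 22–25°C, because subunits can separate later.
3. Lyse under argon with 50 mM succinate to protect the enzyme. Assay under H2 with 5 µM NADH to remove the lag.
4. Calculate units as ΔA340 per minute × assay mL/(6.22 × path in cm). Keep the lowest dose giving maximal units per mg, and record growth, since it affects yield.
5. Divide 2,000 by the total units recovered per litre at that dose, then allow for processing losses.
6. Repeat the series whenever the system changes, because results vary between labs. The IPTG-induced regulatory hydrogenase, for example, can keep improving up to 100 µM even with a permease, and nobody knows why the two differ.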